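A western blot of purified proteins is meant to identify an antibody's target. Yet a nanobody that recognises paired histones H2A and H2B leaves each single-histone lane blank. In extracts, the two run close together and probably reunite on the membrane. More generally, a target can be present in full and go unrecognised without its surroundings.

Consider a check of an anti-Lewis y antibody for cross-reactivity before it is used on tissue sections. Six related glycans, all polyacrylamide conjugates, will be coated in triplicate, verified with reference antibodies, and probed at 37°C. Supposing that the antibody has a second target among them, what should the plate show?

Each conjugate, like a lone histone, offers the target outside its natural context, which can weaken recognition. The plate may reveal the second target, but it could equally be read as clean when that well stays blank, and tissue staining would then be credited wholly to Lewis y. Unlike the histones, these glycans have no known missing partner to add back. Poor access is suspected, on slender evidence.

Since binding can appear on one carrier and vanish on another, even with verified coating, test all six on both polyacrylamide and human serum albumin. Coat at about 10 µg/ml, include glycan-free carriers, and probe at 4°C as well as 37°C. Compare glycosyltransferase-transfected cells with empty-vector controls before declaring any cross-reaction undetectable.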